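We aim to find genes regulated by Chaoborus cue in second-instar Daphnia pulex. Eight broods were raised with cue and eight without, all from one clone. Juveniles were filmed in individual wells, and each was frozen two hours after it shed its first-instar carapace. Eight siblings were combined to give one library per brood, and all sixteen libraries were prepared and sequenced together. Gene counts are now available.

The analysis will be a standard two-group comparison. Molt phase confounds such comparisons when broods are collected by age late in an instar, because some have entered premolt while others lag, and the laggards may be concentrated in one treatment. Here, every animal was frozen two hours after its own observed molt. Both groups are therefore at the same early postmolt point, even if the cue changed how long they took to reach it. Sub-stage matching and a phase covariate are unnecessary.

We will filter out genes with very low counts, normalize for library size, and inspect mapping rates and a principal component plot for failed or mislabeled samples. Every library passing these checks will be retained, with the brood as the unit of replication.

For each gene, we will fit the negative binomial model `~ treatment` and compare it with `~ 1` by likelihood-ratio test. We will report log fold changes and call genes at a Benjamini-Hochberg false discovery rate of 5%. Conclusions will apply to the early second instar.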